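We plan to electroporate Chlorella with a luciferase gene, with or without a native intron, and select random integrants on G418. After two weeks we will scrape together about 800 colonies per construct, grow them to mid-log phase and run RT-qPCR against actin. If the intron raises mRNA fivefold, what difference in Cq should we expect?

Your measurement averages over many individuals, with no assurance that most contribute any signal. When few do, the average sinks toward the assay's background, and two samples that are mostly background have a ratio near one.

Here the individuals are colonies, whose resistance says little about their luciferase. Fivefold corresponds to about 2.3 cycles, but you could see much less and discard a useful intron. In Chlamydomonas, unscreened pools are often mostly non-expressers, and RT-qPCR can miss differences that luciferase shows clearly, probably through this dilution. The evidence is thin and labs disagree, so for Chlorella it is a suspicion to test.

Before extracting RNA, pick about 160 colonies per construct at random. Measure luciferase, subtract the untransformed parent's signal, divide by chlorophyll fluorescence and count the positives. If most express with both constructs, your pools may serve. If roughly a third or fewer do, expand the best five of each separately, retest them, and pool equal cell numbers for DNase-treated RNA. Confirm that amplification is well clear of parental and no-reverse-transcriptase controls. Report the ratio as a comparison of top expressers, with each construct's fraction expressing beside it.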